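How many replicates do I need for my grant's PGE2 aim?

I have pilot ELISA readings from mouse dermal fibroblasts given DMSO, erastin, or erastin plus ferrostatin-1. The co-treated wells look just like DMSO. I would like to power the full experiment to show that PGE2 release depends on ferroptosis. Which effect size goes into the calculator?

Best answer: Your pilot cannot supply it yet. Ferrostatin-1 can reduce healthy cells' PGE2 output, so matching DMSO may conceal an intact erastin response. Repeat the pilot, adding ferrostatin-1 alone and cell-free medium.

Power the study for the interaction, log(erastin/DMSO) − log(co-treatment/ferrostatin-1 alone). With n independent replicates per group and a common log-scale standard deviation s, its standard error is 2s/√n. Convincing rescue puts the second ratio near one and clearly below the first.

Also plan to show that erastin exceeds both DMSO and cell-free medium, since lost oxylipin consumption can mimic release.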